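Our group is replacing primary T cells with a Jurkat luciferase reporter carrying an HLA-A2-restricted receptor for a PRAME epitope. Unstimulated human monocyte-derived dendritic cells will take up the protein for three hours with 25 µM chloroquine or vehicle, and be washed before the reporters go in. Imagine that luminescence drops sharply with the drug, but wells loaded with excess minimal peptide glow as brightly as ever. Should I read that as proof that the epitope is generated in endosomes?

That pattern would show drug sensitivity, but it leaves the route open. Chloroquine can reduce surface MHC-I on these dendritic cells with no change in the response to added peptide. The evidence is sparse, though it involves the allele and exposure you plan to use. Your reporter needs peptide bound to HLA-A2 just as a primary T cell does, so bright control wells cannot certify that HLA-A2 is unchanged.

Treat extra unstimulated dendritic cells with vehicle or 25 µM chloroquine for three hours, then compare viability and HLA-A2 intensity by flow cytometry. If neither changes, your normal peptide signal makes impaired processing a reasonable interpretation.

If HLA-A2 is lower, don't assume that this explains the dimmer wells. Excess peptide might be saturating the reporter, or the loss might be harmless. As a first attempt, dilute the peptide until vehicle-treated cells give a subsaturating signal similar to that from the protein, and test chloroquine at that dose. If the light output holds, favor processing and confirm it by an independent approach. If it falls along with HLA-A2, report chloroquine-sensitive presentation without naming a compartment.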